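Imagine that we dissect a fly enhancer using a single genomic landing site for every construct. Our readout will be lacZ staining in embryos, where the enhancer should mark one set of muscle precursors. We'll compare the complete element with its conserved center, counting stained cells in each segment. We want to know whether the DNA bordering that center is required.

A shared landing site fixes genomic position, but cutting off the borders still changes the center's immediate surroundings. In the nematode twk-16 reporter, cutting leaves faint target expression and many stray neurons, while replacing either border base for base leaves nothing. Treat that as a possibility to check in flies.

Build three more constructs, substituting each border singly and then both, with lengths unchanged. Score the precursors and all other cells separately against the complete element. Call the borders dispensable in this reporter only if both cutting and substituting preserve the pattern.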